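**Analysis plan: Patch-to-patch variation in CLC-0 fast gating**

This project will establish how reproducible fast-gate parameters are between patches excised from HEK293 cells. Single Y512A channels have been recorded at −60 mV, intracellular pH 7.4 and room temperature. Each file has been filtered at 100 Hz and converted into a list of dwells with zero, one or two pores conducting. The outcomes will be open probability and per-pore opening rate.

Zero-current dwells arise when both fast gates are shut or when the shared slow gate closes, which remains frequent in Y512A. Slow closures under 200 ms can pass for fast ones, lowering both outcomes even after obvious gaps are removed.

We will therefore estimate each patch's fast closed-time constant from the early linear region of its semilogarithmic cumulative zero-current distribution. Dwells at zero exceeding five constants, approximately 50 ms, will contribute neither time nor transitions. Because this threshold is conventional, we will also report results using four to ten constants.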